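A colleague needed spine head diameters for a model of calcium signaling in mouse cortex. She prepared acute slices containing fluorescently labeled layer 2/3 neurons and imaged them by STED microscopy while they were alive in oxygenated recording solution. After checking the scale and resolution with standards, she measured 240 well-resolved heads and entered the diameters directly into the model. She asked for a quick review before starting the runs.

A hasty shrinkage correction would overstate these head volumes by about 80%. The starting factors of 1.22 for head diameter, 1.81 for head volume and 1 for postsynaptic densities belong to immersion-fixed, conventionally dehydrated slices, where heads can shrink while the densities hold their size. Even there, findings vary among labs and need checking against high-pressure-frozen tissue. Her spines were alive when measured and underwent neither treatment. She was right to enter the diameters directly, and the runs can go ahead.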